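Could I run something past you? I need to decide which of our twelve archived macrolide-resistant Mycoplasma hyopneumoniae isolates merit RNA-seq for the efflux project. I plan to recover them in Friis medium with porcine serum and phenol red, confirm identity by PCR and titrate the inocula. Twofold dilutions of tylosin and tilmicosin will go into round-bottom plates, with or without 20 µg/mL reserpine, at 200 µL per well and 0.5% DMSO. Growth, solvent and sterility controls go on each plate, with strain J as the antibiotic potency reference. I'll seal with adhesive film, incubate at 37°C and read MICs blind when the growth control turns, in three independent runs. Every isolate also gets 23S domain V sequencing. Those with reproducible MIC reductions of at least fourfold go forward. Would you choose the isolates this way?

Reserpine at 20 µg/mL is a convention borrowed from sturdy, walled bacteria such as staphylococci, where it barely affects growth and MICs are read by turbidity overnight. Your organism has an exposed membrane, grows slowly and is scored indirectly through acid production, so that dose cannot be assumed harmless.

Several other concerns are already covered. Sealing limits evaporation and gas exchange that would shift phenol red, sterility wells reveal colour drift, and titrated inocula and solvent controls handle inoculum and DMSO effects. Sequencing identifies 23S mutations, which may explain resistance without excluding additional efflux. Serum could bind some reserpine, and some pumps are insensitive to it, so a negative would not rule out efflux. That limitation is tolerable when you are only prioritizing isolates.

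What remains is that none of the listed controls contains reserpine without antibiotic. If this lipophilic compound slows growth or glycolysis, its wells will turn later than the untreated growth control. Reading when that control turns would then score partly inhibited wells as negative merely because they are lagging. Over several days, a modest delay could produce an apparent fourfold reduction with no efflux involved. It would recur in all three runs and could differ between isolates, so you might spend the sequencing on those most sensitive to reserpine. Strain J, used as a potency reference, cannot show how each archived isolate tolerates it.

I would choose the isolates this way after one change. Add antibiotic-free wells containing reserpine for every isolate on every plate, and accept a fourfold reduction only when those wells turn in step with the solvent control. If they lag, lower the reserpine to a concentration that causes no delay and repeat that comparison. I cannot say whether 20 µg/mL will actually inhibit your isolates, but I am confident that the current design risks mistaking such inhibition for blocked efflux.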